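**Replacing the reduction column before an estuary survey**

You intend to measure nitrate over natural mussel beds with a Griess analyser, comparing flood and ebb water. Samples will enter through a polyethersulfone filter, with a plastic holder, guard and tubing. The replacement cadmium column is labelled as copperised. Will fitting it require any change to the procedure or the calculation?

**Assessment:** No change is needed. Low nitrate readings arise when estuarine water reaches a Griess analyser through a copper intake filter, and clean standards can miss that fault. Your intake is plastic throughout. A copperised cadmium column gives normal readings behind such an intake, and the copper ordinarily present in natural water is too dilute to interfere.

**Action:** Fit and condition the column, confirm its reduction efficiency, and run your usual blanks and standards. Then carry out the survey and calculate nitrate as normal, with no copper correction.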